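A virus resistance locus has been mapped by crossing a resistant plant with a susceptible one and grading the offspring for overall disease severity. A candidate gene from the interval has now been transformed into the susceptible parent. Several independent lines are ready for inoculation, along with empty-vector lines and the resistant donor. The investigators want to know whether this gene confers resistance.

Start with how a score arises. A control plant carries viral load V, and a working gene lowers it to V/F. Since one gene may supply only part of the donor's protection, appreciable virus can remain even when F is ten or more.

Each symptom has its own response to that drop. Suppose yellowing falls from 4 to 1 while curling stays at 4. A grade set by the worst symptom remains 4, and an average shows only half the improvement in yellowing. Demanding nearly healthy plants then rejects a working gene. It follows that the symptoms must be kept apart and judged against susceptible plants.

1. Check the mapping data. If resistant homozygotes were sicker than the donor, expect incomplete protection. Intermediate heterozygotes suggest that dosage matters.
2. Score each symptom separately and blind, against mocks of the same line. Use 1 for absent, 2 for faint, 3 for clear on at least two leaves, 4 for widespread and 5 for severe throughout. Never sum the scores or take their maximum.
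3. Follow about ten plants per line at roughly 10, 14 and 28 days, adjusting to the controls, because differences can fade.
4. Compare each line with empty-vector controls by a Mann–Whitney test per symptom, correcting for multiple comparisons.
5. Run qPCR on young tissue, calculate F = control load / line load, and see which symptoms follow it.
6. Conclude resistance when independent lines reproducibly have less virus and at least one milder symptom, named before the repeat experiment. Persistent symptoms mean incomplete protection. Milder disease at unchanged load suggests tolerance.
7. If Agrobacterium delivered the virus, confirm without bacteria, since the gene might only obstruct delivery. Before accepting a negative, check splice isoform and protein accumulation.

A combined grade still works when symptoms move together. Evidence for their splitting is narrow, so let your own scores show which one responds.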